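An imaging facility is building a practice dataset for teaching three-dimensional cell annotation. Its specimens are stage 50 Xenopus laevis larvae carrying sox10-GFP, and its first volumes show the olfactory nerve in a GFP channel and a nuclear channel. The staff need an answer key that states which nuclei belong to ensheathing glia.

Start with how a nucleus acquires its label. If a nerve holds N ensheathing cells, a marker labels a fraction f of them, and it also labels B other cells, the observed count is C = fN + B. A useful key requires f near one and B small.

For sox10-GFP in this nerve, C amounts to a few round, mainly superficial cells of unknown identity. Yet vimentin reveals around 300 fusiform cells at all depths, with processes wrapping axon bundles. Even if every green cell were glial, f would be tiny. Anti-GFP enhancement leaves the pattern sparse, so it cannot rescue the key.

Build the key from vimentin instead. Electroporate dextran nasally about three days before a one-hour fixation, cut 300 µm horizontal slices, and apply vimentin antibody at 1:250 for two nights at 4°C. Counterstain nuclei, then annotate cells whose processes enclose labeled axons in resliced stacks.

Fibroblasts may contribute to B, so call these putative ensheathing cells. Laboratories disagree on these patterns, so inspect both channels in trial volumes before annotating.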